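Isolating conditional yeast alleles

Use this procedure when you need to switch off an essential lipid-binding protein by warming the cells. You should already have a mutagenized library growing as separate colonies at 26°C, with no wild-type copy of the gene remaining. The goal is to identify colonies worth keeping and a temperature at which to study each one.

Include 35°C as well as 37°C in the very first screen.

1. Copy each plate to 26°C, 35°C, and 37°C. Some mutants fail at 35°C but recover at 37°C, perhaps through heat-induced PI(4,5)P2, so the extremes alone can miss them.
2. After two days, save colonies that grow at 26°C and fail under either warm condition. Evidence is too sparse to favor one temperature for every gene.
3. Confirm against wild type at 26, 30, 35, and 37°C, and work where growth is weakest, since hotter is not always stricter.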